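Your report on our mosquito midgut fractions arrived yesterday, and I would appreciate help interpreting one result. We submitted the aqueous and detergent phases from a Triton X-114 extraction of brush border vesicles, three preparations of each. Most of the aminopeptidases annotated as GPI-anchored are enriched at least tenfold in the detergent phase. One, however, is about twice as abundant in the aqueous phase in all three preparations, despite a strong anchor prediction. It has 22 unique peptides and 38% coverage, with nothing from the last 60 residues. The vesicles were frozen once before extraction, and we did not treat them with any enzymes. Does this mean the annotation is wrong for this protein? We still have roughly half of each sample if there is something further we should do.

No, the annotation may well be right. Most likely, an endogenous phospholipase or protease removed the anchor during thawing or extraction. Alternatively, this large glycoprotein may partition poorly despite being anchored. The missing residues prove little, because the anchor signal is normally removed and the anchored peptide escapes routine searches.

First, re-extract some aqueous phase with fresh Triton X-114. If about a third again enters the detergent, poor partitioning is likely, whereas almost none suggests an anchorless or aggregated pool.

Then incubate some detergent phase with and without PI-PLC, repartition, and compare by mass spectrometry. An enzyme-dependent aqueous shift confirms anchoring, although some anchors resist cleavage.

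If you repeat the preparation, use fresh vesicles with protease inhibitors and 1,10-phenanthroline. Recovery in the detergent phase would point to loss during handling.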